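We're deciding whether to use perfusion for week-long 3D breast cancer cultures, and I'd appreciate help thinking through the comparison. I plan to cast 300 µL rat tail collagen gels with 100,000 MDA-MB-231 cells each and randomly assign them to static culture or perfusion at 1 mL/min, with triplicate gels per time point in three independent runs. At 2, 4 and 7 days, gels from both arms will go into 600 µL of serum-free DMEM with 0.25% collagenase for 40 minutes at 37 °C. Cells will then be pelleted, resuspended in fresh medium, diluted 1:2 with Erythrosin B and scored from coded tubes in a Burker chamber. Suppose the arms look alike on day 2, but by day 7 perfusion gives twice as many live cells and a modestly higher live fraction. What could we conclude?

Since you count cells only after releasing them, the first question is whether digestion could create the difference. Collagenase can damage some cells, but 0.25% for 40 minutes is an ordinary treatment that MDA-MB-231 cells generally tolerate well. Both arms receive it, so an equal proportional loss would leave the ratio intact. To produce a twofold gap, it would have to destroy about half the static cells while sparing the perfused ones. The matching day 2 counts argue against a general handling bias, and although older static cells could be more fragile, selective killing on that scale is unlikely, particularly with only a modest difference in dye exclusion. Just confirm that the day 7 gels dissolve fully in both arms.

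The live fraction deserves a little more caution. Perfusion may carry away dead cells and debris, and cells that have already disintegrated escape counting in either arm. That could account for some of a modest percentage difference, but removing dead cells cannot double the number of live ones.

If the pattern holds across your three runs, you can conclude that this perfusion setup yields about twice as many viable cells after a week, with somewhat better membrane integrity among those recovered. The late divergence fits static gels becoming limited by oxygen, nutrients or waste removal as cell numbers rise. The counts do not separate faster division from better survival, or improved medium supply from flow itself. If viable yield at seven days is your goal, I would use perfusion, while two-day cultures show no evident benefit.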